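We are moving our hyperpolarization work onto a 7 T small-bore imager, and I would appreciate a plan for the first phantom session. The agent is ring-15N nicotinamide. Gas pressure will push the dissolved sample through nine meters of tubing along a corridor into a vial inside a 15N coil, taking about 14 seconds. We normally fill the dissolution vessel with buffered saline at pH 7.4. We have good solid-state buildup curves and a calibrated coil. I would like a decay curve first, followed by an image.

The most important change is to replace the saline with strongly alkaline ordinary water. Your tubing crosses low field, where this nitrogen's T1 in neutral solution is probably only two or three seconds. Even a 14-second delivery would leave less than one percent.

1. Prepare the nicotinamide and trityl concentrate without base. Prolonged contact with alkali converts it to nicotinate, although little forms during a brief transfer.

2. Make the dissolution medium from H2O, 40 mM Tris, 0.2 g/L EDTA and approximately 0.15 M NaOH, adjusted to pH 13. Do not substitute D2O. It offers no escape from the neutral loss, and in base it shortens T1 and lowers polarization.

3. Check that the wetted parts tolerate hot alkali, then collect a trial delivery at the far end and confirm pH 12–13. The ring pKa of 3.35 makes this look excessive, but the lifetime is still improving above pH 9.

4. Send the sample through at that pH. You do not need magnets along the line or a protective additive.

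5. Leave the phantom alkaline. If a later session requires neutrality, mix thoroughly with pretitrated acid at the imager immediately before acquiring. Incomplete mixing gives two resonances, and lingering in the fringe field can destroy most of the polarization.

6. Look near 300 ppm with small pulses of angle α at intervals TR. Fit the decay and calculate 1/T1 = 1/T1obs + ln(cos α)/TR. Expect a few tens of seconds, and set the imaging duration from your own value.

7. If the signal is missing, recheck the delivered pH first. If it fades unusually quickly, try a larger solvent volume.

The supporting evidence is narrow, and reports from other sites are mixed. Before imaging, deliver one saline sample and one alkaline sample with identical timing to see whether the benefit holds on your line.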